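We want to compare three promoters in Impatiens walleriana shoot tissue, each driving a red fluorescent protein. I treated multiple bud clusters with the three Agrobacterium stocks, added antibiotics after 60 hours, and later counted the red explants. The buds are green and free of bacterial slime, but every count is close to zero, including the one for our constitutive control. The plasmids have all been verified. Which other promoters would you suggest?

Keep your promoters and lengthen the co-culture. Sixty hours transforms this tissue poorly, so your counts probably reflect failed delivery. Repeat with six days in darkness at 24°C, placing ten drained clusters per 100 mm dish on filter paper carrying only about 40 µL of inoculation medium, without agar. The scant moisture makes the wait possible by curbing Agrobacterium for up to ten days, though you should watch for drying. Evidence for the timing is modest, so first confirm it with your control construct at three, five, six, seven and nine days.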